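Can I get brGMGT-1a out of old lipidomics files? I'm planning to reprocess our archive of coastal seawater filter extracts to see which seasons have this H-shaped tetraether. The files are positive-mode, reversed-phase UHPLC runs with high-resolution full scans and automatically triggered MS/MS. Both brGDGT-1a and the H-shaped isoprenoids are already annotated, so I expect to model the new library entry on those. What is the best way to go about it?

Files like yours come from an instrument that records full scans throughout the gradient but fragments only selected ions, usually the strongest. You therefore have a complete mass trace to search, with spectra for only some of its peaks.

Don't give the new entry the isoprenoid shift. Those H-shaped lipids arrive a few minutes earlier than their unbridged forms, whereas brGMGT-1a trails brGDGT-1a, peaking twice at around 0.4 and 0.7 minutes behind it. Those figures come from a single reversed-phase method, so yours could differ.

Using a tolerance near 3 ppm, anchor on m/z 1022.010 and extract m/z 1019.994. Inspect the minute after the anchor, followed by the remainder of the run. Wherever MS/MS exists, compare it with published spectra, retaining brGMGT-1a and discarding brGDGT-1b, which has the same exact mass. In files lacking spectra, provisionally assign a double peak just behind the anchor.

If you get no clear match, run a known positive extract under the archived conditions before reporting absence. Otherwise, build the library entry from your confirmed offsets and apply it across the seasons.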